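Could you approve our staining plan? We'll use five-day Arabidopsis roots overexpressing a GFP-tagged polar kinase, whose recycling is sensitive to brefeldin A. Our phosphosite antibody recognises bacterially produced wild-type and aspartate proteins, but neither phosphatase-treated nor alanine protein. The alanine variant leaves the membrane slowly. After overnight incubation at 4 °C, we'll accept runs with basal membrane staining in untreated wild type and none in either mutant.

I would change the acceptance rule first. It uses the location of the whole population to predict the location of one temporary state. If molecules enter that state as they leave a compartment, and soon revert, the most crowded place may hold very few of them.

Here GFP shows the whole population, and the sluggish alanine variant suggests that phosphorylation accompanies departure. The phosphorylated kinase is probably a transient internal pool. Your blot offers no assurance about roots, because kinases can come out of bacteria already phosphorylated. A good run could therefore fail your rule twice, with a blank wild type and a stained mutant.

Your antibody binds aspartate, which no phosphatase can erase, so try that line as the positive for detection. Staining at its membranes would also argue against poor penetration. Then stain wild type with and without 10 µM brefeldin A for 30 minutes. Treat the alanine line identically, along with a knockout that also lacks relatives sharing the epitope. Score membrane and interior separately, and set thresholds over independent runs. Once these controls are established, accept runs in which the mimic follows its tag and treated wild type gains GFP-associated internal signal that the negatives lack, even if untreated wild-type membranes are blank.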